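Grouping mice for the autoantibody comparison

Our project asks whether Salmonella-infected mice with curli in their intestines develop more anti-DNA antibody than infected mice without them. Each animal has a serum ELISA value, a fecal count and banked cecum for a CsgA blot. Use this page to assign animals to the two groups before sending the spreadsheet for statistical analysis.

Scoring monomer after one formic acid treatment is customary, but tissue curli can remain in the well, putting positive mice in the negative group.

1. Give washed, SDS-insoluble pellets three rounds of 90% formic acid (500 µL, fume hood), freezing (−80°C, 1 hour) and acid-compatible lyophilization (24 hours) to free CsgA.
2. Blot the wells too, beside uninfected controls, since complete release is unproven.
3. Count specific monomer or dimer as positive, because both are CsgA.
4. Re-treat well-only samples before grouping, because misclassification distorts the antibody comparison.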